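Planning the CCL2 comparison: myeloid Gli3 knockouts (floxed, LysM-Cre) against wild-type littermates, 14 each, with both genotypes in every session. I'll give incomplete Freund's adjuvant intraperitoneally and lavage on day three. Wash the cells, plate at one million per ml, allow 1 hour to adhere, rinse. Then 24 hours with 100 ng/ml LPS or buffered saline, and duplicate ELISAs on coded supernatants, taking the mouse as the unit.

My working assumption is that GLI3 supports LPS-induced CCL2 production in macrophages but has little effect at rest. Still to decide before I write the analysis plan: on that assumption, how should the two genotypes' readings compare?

The comparison depends on whether the wells differ in anything besides GLI3. One candidate is the harvested population. Incomplete Freund's adjuvant recruits neutrophils as well as monocytes, and LysM-Cre acts in both, so deletion could alter recruitment or maturation. Plating equal numbers of lavage cells would not cancel that, because the rinse could leave different numbers of macrophages behind. However, adherence enriches for macrophages in both groups, and littermates sharing sessions should have broadly similar exudates. To mimic or conceal a twofold effect through numbers alone, one genotype would need to leave about half as many responding cells, and nothing given suggests so large a shift. A difference in numbers would also tend to move saline and LPS readings together. Altered maturation could affect the LPS response selectively, but that remains a possibility rather than a reason to expect a different direction. Adherent cell counts and F4/80, Ly6C and Ly6G staining of spare cells would help with attribution.

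A second concern is that adjuvant-elicited cells are not truly resting. If they were already secreting near their maximum, a genotype difference could appear in the saline wells and LPS would add little. The incomplete adjuvant lacks mycobacteria, though, and the cells are washed before culture. Some basal CCL2 is likely, but 100 ng/ml LPS for 24 hours should still raise it clearly.

On the stated assumption, knockout supernatants should contain less CCL2 than wild-type supernatants after LPS, while saline readings should be lower and similar between genotypes. The knockouts will probably still respond, since other LPS signalling remains and deletion may be incomplete, but their rise should be smaller. The analysis should therefore test the genotype-by-treatment interaction, pairing saline and LPS values within each mouse and accounting for session, with the LPS-treated genotype difference as the main planned contrast.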